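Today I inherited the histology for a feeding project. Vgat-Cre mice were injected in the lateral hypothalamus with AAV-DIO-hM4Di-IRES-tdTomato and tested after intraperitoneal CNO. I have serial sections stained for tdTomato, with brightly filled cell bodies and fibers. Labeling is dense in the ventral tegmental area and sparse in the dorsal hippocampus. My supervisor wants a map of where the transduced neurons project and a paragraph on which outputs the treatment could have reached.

First I need to know which molecule I'm looking at. Axon staining can understate a projection when the reporter is fused to the receptor, because the label then goes only where the receptor goes. A systemic ligand could reduce output through branches that never show up.

Our construct has an IRES between hM4Di and tdTomato. The reporter is translated as its own protein and spreads through the cytoplasm regardless of where the receptor is sent. These sections already give me an ordinary cell-fill map of the transduced neurons, so I can trace them in the usual way, without another reporter cohort.

1. I'll outline the labeled cell bodies in each mouse against the atlas and record any spread beyond the lateral hypothalamus, particularly into the zona incerta.
2. I'll survey the whole series for fibers, then choose the same atlas levels in every animal for each target.
3. I'll image those levels with fixed settings, avoiding saturation, and take background from unlabeled tissue.
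4. I'll measure the fraction of each region covered by labeled fibers, using one thresholding rule throughout. At high magnification I'll distinguish branching, beaded axons from smooth bundles that are passing through.
5. I'll average sections within each mouse, summarize across mice, and show the injection sites beside the target images.

If the measurements agree with what I see by eye, I'll write: "Transduced neurons projected densely to the ventral tegmental area and sparsely to the dorsal hippocampus, as shown by separately translated tdTomato." I'll add the other labeled targets and describe them all as outputs that systemic CNO could have inhibited.

That answers my supervisor's question. The paragraph won't claim that release fell at a particular target or that one pathway explains the feeding behavior, since a tracing map doesn't measure either. I can start imaging this afternoon.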